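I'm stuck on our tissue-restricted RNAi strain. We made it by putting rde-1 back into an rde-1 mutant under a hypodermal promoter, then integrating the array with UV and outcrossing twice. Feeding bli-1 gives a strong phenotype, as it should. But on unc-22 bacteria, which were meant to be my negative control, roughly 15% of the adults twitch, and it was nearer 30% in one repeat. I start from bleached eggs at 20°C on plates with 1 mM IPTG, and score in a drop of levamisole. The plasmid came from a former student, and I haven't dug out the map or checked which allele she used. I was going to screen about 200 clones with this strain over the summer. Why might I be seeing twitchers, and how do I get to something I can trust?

My best bet is that the rde-1 background isn't fully RNAi-deficient. Many tissue-restricted strains use ne219, a missense allele that retains some activity, whereas ne300 behaves as a null. Your outcrosses could also have left wild-type rde-1 segregating, which would explain the variable percentage. The other main possibility is that the array expresses a little RDE-1 in muscle, through a leaky promoter or the integration site. Your feeding conditions are fine.

Start by sequencing rde-1 from about ten individual worms, including twitchers, with one primer outside the rescue fragment so you don't amplify the transgene. You'll need the plasmid map for that, so check the promoter and any co-injected DNA while you have it out.

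Meanwhile, feed unc-22 and empty vector to your strain, the original rde-1 mutant and N2. Score about 50 adults on each of three plates, blind and after a fixed time in levamisole. If the original mutant twitches on unc-22, the allele is leaky. If it doesn't, and your strain is homozygous mutant, blame the transgene. Twitching on empty vector points to scoring or a background mutation.

If wild-type rde-1 is segregating, just single worms and keep a confirmed homozygote. If the allele is leaky, cross the integrant into ne300. If the transgene leaks, rebuild it in single copy in ne300, using a well-characterised promoter such as col-19 for adults or dpy-7 for larvae. Use rde-1 cDNA with synthetic introns for any rebuild, since native introns can carry enhancers active in other tissues. Check the CGC first, because an existing hypodermal strain in the null background could save you weeks.

Before screening, require strong bli-1 blistering, essentially no unc-22 twitching, and no response to intestinal act-5 or germline pos-1 RNAi, with N2 confirming that each clone works. Freeze the validated stock straight away.

If summer arrives first, you can still screen with the present strain, provided it is homozygous. Treat hits as provisional, then retest them in the clean strain and in the rde-1 mutant alone before calling them hypodermal.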